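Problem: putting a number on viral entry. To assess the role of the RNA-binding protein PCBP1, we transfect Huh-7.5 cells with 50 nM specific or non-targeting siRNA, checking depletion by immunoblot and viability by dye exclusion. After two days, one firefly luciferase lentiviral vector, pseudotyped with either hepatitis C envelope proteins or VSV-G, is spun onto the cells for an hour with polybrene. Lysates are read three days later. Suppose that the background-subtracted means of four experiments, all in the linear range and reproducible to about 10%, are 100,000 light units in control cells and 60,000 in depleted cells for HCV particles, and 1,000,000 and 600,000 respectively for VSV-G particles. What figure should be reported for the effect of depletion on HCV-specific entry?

Light output depends on envelope-mediated entry and then on reverse transcription, integration, reporter expression and the number of cells present. The two particles carry the same vector and differ in their envelopes, so VSV-G provides the measure of the shared steps. Depletion leaves 60,000/100,000 = 0.60 of the HCV signal and 600,000/1,000,000 = 0.60 of the VSV-G signal.

Because PCBP1 binds RNA, its depletion could well alter luciferase transcript stability or translation, and such an effect could account for the entire 40% fall. However, the reporter transcript is the same whichever envelope delivered it, so that factor cancels in the ratio, as does a reduction in cell number. To mislead, it would have to act differently on the same reporter according to the route of entry, for which there is no evident reason. The tenfold difference in signal is not a concern when both readings are in the linear range.

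A second possibility is that depletion impairs VSV-G entry while separately impairing HCV entry. Two unrelated effects would have to match closely, which is less likely than one shared cause. A defect in a common step, such as clathrin-mediated uptake or endosomal acidification, remains possible, but would not be HCV-specific.

The figure to report is a VSV-G-normalised HCV entry of 0.60/0.60 = 1.0, or 100% of control, meaning no detectable HCV-specific effect at the depletion achieved. Equivalently, the HCV to VSV-G ratio is 0.10 in both conditions. If each of the four values carries an independent 10% error, the uncertainty is roughly ±20%, and probably less when ratios are calculated within each experiment, so a small effect is not excluded. The 40% reduction should be reported separately as an envelope-independent decrease in reporter signal.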